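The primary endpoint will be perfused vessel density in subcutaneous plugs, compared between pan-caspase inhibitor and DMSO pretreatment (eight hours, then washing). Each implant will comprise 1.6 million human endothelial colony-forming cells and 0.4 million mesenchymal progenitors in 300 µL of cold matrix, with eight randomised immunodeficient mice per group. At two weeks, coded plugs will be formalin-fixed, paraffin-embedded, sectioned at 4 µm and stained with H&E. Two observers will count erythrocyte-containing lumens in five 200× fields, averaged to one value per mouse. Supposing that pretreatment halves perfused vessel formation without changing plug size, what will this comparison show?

Plugs from the inhibitor group should show about half as many erythrocyte-containing lumens per field as DMSO plugs. Because plug size is unchanged, halving the number of perfused vessels also halves their density.

Vessels are often denser near the plug's edge than in its core, so a 4 µm section will give a count that depends partly on cutting depth. To bias the comparison, however, depth would have to differ systematically between groups. The plugs are the same size and are coded before processing, so neither sectioning nor field selection can follow treatment. Uneven distribution will therefore add scatter to both groups without shifting the expected ratio.

Averaging five fields reduces the variation within each section, and eight mice per group average over differences in depth. If variation between mice is roughly 30% of the mean, a halving amounts to about two standard deviations, which this design should detect. The result will be reported as a ratio of group means with its confidence interval, and a value near 0.5 will be read as reduced perfused vessel formation after pretreatment.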